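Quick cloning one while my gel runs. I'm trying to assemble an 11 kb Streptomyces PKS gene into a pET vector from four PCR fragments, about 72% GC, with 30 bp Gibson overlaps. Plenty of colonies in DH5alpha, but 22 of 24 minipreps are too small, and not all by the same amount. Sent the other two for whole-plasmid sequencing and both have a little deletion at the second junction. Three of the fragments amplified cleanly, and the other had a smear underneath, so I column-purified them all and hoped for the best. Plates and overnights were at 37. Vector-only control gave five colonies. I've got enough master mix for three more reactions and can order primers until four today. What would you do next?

I'd order new primers for junction two and the smeared fragment before four, and save the master mix until that fragment is clean.

The assorted small clones most likely come from truncated PCR products, which survive column purification and give smaller plasmids that transform better. The deletion in both sequenced clones suggests a separate problem at junction two, probably a hairpin or repeat, or possibly a faulty primer. Move it 50 to 100 bp or more to a lower-GC stretch, with a 35 to 40 bp overlap that occurs nowhere else in the gene.

Reamplify with a high-fidelity polymerase, GC enhancer or 3 to 5% DMSO, and an annealing gradient, then gel-purify under blue light. Assemble about 0.05 pmol of each piece for an hour at 50 °C. Recombination between repeated domains could also contribute, so grow at 30 °C, in NEB Stable if available. Screen by digest before sequencing.

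Meanwhile, sequence three small clones. Breakpoints within the smeared fragment implicate the PCR, whereas deletions between repeats suggest recombination or mispriming.

If that reaction fails, use the last two to clone the gene as halves, then join them at a unique restriction site. Order those primers today too.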